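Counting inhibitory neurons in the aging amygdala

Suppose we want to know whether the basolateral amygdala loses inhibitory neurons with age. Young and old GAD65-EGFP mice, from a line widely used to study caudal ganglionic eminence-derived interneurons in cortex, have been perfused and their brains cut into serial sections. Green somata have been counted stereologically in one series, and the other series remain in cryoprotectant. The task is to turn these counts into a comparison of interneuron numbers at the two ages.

A count of green somata becomes an interneuron count only after the cells have been identified. Although this line is selective in cortex, about a third of its fluorescent cells in the basolateral amygdala appear to be principal neurons. The raw total therefore overstates the number of labeled interneurons, and a decline with age could come from either class. Proceed as follows.

1. Take spare sections from several mice of each age and stain for the principal neuron marker CaMKII together with interneuron markers. The excitatory marker matters most, because without it principal neurons simply look like interneurons of unknown subtype. If possible, confirm with in situ hybridization for Slc17a7 and Gad1.

2. For each animal, calculate p = green cells positive for the excitatory marker / green cells examined. Do not assume that p is equal at both ages.

3. Enlarge the sample. To examine N interneurons, you need at least N/(1 − p) green cells. Until p is known, allow about 1.5N, or 300 green cells for 200 interneurons.

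4. Repeat the count in the stained series, scoring each green cell as a confirmed interneuron, a principal neuron or unresolved. Soma size cannot replace staining, since CCK basket cells are also large. A cell with no marker stays unresolved, as the stain may have failed.

5. Report the three categories separately. Compare ages using confirmed interneurons, then add the unresolved cells and see whether the conclusion holds.

6. Compare the excitatory share in the final count with p. If it is close to zero, look for scoring errors or selective sampling.

The result describes only the interneurons that this line labels, which appear not to include parvalbumin cells. The one-third figure rests on limited evidence from a single antibody, so let your own measurement replace it. Other lines and regions need separate validation.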